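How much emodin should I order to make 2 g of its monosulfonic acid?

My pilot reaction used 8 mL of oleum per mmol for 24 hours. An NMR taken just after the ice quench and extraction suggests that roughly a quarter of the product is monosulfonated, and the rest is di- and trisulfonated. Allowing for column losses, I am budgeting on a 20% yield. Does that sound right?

You would probably overbuy severalfold, because the other three quarters can become product too. Sulfonation is reversible, and once out of oleum, di- and trisulfonated emodin both converge on one monosulfonic acid. No disulfonated fraction needs writing off.

Give your whole acidic crude about three hours of stirring in acetonitrile/hexane at room temperature. Confirm by NMR that the polysulfonated species have left both layers and any solid, then purify and weigh. Base your order on that result: grams of emodin = 2 × (270/350)/Y, where Y is your isolated yield as a fraction.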